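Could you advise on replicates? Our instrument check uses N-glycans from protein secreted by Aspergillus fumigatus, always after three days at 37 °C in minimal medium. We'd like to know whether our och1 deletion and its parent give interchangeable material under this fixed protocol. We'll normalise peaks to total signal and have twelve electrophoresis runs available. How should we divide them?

Unequal secretion is the obvious concern, but normalising to total signal handles differences in yield.

More interesting is that you're comparing strains in a single stripped-down condition. A gene can seem dispensable when nothing prompts its use. Indeed, the parent makes detectable Och1-dependent glycans in Sabouraud broth but not in minimal medium, probably because expression differs. That misleads only if a match is extended to other conditions or to the gene's function. Your material will always come from the medium you're testing, so a difference elsewhere cannot change your answer.

Stay with minimal medium and run six independent cultures per strain, growing two of each on three occasions. Decide beforehand how much difference in each peak's share you can tolerate, randomise the run order, and accept the strains as interchangeable for this protocol if the confidence intervals fall within those limits.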